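What connects the two things I read today? One concerned transfer RNA, which is digested with enzymes so that its components can be counted. Certain elaborate uridines emerge partly as an unidentified heavier species, probably made during the digestion itself, so their expected signal falls short even when digestion looks complete.

The other concerned a peptide fused to a binding protein and phosphorylated for crystallography. The connecting linker can lodge backwards in the binding site, probably after being phosphorylated as well. Each time, an active preparation seems to have generated an extra form before anyone looked.

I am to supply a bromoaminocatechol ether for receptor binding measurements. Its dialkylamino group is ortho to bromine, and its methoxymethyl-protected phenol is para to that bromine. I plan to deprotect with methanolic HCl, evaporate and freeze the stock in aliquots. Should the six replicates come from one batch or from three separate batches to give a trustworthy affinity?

My counterpart to those enzymes is the acid, and the overlooked substrate is the electron-rich ring. HCl can turn some of this bromide into the debrominated compound and the aryl chloride. My stock would hold less bromide than labelled, plus two analogues that might bind more or less tightly. Three batches could agree and all be wrong.

Replication must therefore wait for a better deprotection. The proposed explanation is reversible bromination, in which case bromide as counterion lets escaped halogen restore the right compound. I will generate HBr by slowly adding about 4 equivalents of acetyl bromide to the substrate in dry methanol at −60 °C, stirring 30 minutes cold and about 12 hours at room temperature. Evaporation gives the hydrobromide. Once LC-MS excludes both analogues and elemental analysis fixes the formula weight, one batch can supply all six replicates.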